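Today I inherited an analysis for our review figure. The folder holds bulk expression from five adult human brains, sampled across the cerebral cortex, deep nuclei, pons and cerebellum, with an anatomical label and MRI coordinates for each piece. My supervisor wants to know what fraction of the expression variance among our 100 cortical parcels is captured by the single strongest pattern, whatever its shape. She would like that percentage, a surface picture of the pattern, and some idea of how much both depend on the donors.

My first decision is which samples belong in the fit. If I were seeking directional axes to explain a map such as myelination, I would fit partial least squares against coordinates throughout the brain and select cortex afterward. Cortex is fairly uniform, and differences between structures can help identify axes that pass through it.

But the requested number is defined by variance among cortical parcels, with no direction specified. The first principal component of those parcels maximizes exactly that quantity. Weights learned with the pons and cerebellum included cannot capture more of it. Ordinary cortical PCA is therefore the right tool, and I will do it this way.

1. I will keep the cortical samples and the genes reliably detected in them, working with log expression.
2. I will subtract each donor's cortical mean for each gene, after checking that donors have similar coverage.
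3. I will assign samples to parcels, average within each donor, and then average across donors. Empty parcels will stay empty, since interpolation could inflate the share held by a smooth pattern.
4. I will center the columns of the parcel-by-gene matrix X and compute its singular value decomposition, X = USVᵀ.
5. I will report s₁² / Σsᵢ², where the sᵢ are the singular values. I will also give the figure with genes scaled to unit variance, because scaling changes the question slightly.
6. I will paint the scores Xv₁ on the surface, where v₁ is the first column of V, and note that their sign is arbitrary.
7. I will rerun everything with each donor left out, recording the range of percentages and the agreement between maps. I will also check whether the scores follow RNA quality or batch.

The caption will say that this is the dominant pattern among cortical parcels at this resolution.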